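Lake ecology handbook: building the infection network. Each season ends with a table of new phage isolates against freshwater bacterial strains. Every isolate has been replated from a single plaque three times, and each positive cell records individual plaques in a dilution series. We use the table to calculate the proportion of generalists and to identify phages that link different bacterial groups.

1. Treat each row as a stock. Replating can retain two specialists that together resemble a generalist.
2. Assemble each stock's reads de novo and measure particles by electron microscopy, since either may reveal another phage.
3. Pair two genomes with clearly different tails provisionally, because the tail length ratio should approximate the tape measure gene length ratio.
4. Assign links by genome-specific PCR of each host's plaques, with uninfected lawn controls, so that each row represents one phage.
5. Count generalists using verified rows, because merged rows can inflate their share.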